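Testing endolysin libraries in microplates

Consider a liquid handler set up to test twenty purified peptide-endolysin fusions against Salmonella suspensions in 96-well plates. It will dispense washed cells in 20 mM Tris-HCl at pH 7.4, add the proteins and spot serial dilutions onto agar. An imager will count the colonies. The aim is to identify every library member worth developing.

Give each protein four conditions in the plate map: 20 mM Tris-HCl and 20 mM HEPES, each at pH 7.4 and 8.0. Replicating a single condition cannot reveal activity that the condition hides. The fusion ENDO-1252/KL9P appears inert against one Enteritidis strain in Tris at pH 7.4, although it kills in HEPES at that pH and in Tris at pH 8.0. Whether other fusions share this behavior is unsettled, so a library screen should allow for it.

Load about a million CFU/mL and a uniform dose, such as 20 µM, from low-salt stocks. Reserve wells in every condition for an equal volume of protein-free storage buffer. Incubate at 37°C and program spotting at 0, 3, 6 and 12 hours, as one early sample can miss killing.

Score each well by subtracting its log10 count from that of its matching control. Exclude conditions with dying controls, and verify hits using fresh, independent cultures. Retire consistently negative proteins with their test conditions recorded, and advance every verified hit to testing in the intended formulation.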